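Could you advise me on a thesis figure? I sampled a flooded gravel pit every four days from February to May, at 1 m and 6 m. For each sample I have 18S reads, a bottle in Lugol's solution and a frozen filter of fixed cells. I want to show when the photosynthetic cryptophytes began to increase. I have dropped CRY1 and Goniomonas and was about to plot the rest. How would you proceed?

That plot could date the increase too early, because cryptophytes without chloroplasts apparently contribute reads assigned to photosynthetic genera. Take your curve from the filters. Hybridize them with the general cryptophyte probe CryptoB by CARD-FISH, counterstain with DAPI, and score each positive cell for chloroplast autofluorescence. For each date and depth, divide plastidic positives by all eukaryotes counted and multiply by eukaryotes per milliliter. Read the onset from that series. Evidence for these hidden cells is still limited, so plot aplastidic counts alongside to see whether your pit has them.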